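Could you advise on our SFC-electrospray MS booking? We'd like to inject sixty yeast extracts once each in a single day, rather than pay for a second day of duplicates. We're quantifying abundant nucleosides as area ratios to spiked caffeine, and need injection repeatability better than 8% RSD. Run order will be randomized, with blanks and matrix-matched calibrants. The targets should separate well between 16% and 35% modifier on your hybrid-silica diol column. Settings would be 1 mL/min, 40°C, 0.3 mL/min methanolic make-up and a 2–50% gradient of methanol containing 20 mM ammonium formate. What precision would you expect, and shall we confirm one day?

The detector counts ions produced as each compound passes through the spray. Dividing by caffeine is meant to cancel variation between injections, which requires the caffeine and nucleoside signals to rise and fall together. They share an injection volume, so that error cancels. Do they also share spray conditions?

Probably not. Caffeine is weakly retained on a diol column and should emerge early, well before the nucleosides at 16–35% modifier. Near the gradient's start, the column delivers only a few tens of microliters of methanol per minute, against 160–350 for the targets. The ammonium formate supply differs correspondingly. Caffeine thus arrives when expanding carbon dioxide most dominates the stream and transfer to the source is most liable to fluctuate.

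Does the make-up flow remove the concern? At 0.3 mL/min it guards against precipitation and sustains the spray, but it does not equalize solvent composition or coeluting matrix. Any variation peculiar to caffeine enters every ratio. For illustration, independent errors of 5% in a target and 10% in caffeine combine to about 11%, so normalization could spoil an acceptable measurement.

The other worries are smaller. Abundant targets make poor ion statistics unlikely, blanks expose carryover, and randomization keeps drift from masquerading as biology. Matrix-matched calibrants address average suppression, although they cannot remove random scatter in the denominator.

Would duplicates help? Averaging two injections cuts independent noise by about 29%, but leaves the repeatability of an individual injection unchanged. The money is better spent on standards that elute with the targets. With those, roughly 3–6% RSD is a reasonable planning estimate, whereas with caffeine I would not promise less than 8%.

Plan on one day of single injections, replacing caffeine with isotope-labeled nucleosides spanning the target window. Open that day with six injections of pooled extract. If the ratios come in below 8% RSD, run all sixty; if they do not, hold the extracts and stabilize the spray before continuing.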